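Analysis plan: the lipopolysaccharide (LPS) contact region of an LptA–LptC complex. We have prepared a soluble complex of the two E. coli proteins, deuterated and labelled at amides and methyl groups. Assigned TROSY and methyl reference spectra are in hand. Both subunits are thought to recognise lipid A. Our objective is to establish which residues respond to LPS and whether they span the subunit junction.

The primary ligand will be purified smooth LPS. Although rough LPS contains lipid A and is more uniform, its poor solubility can conceal binding, even in detergent. The O-antigen improves dispersal.

We will titrate from 0.1 to about 0.8 mg/mL in detergent-free 50 mM phosphate, pH 8, with 150 mM NaCl, extending towards 2 mg/mL if responses are weak. Each increase will depend on intensities holding relative to the reference. Domain-wide fading, possible at 0.2–0.5 mg/mL, will be interpreted as probable micelle binding and will not define a site.

Amides will count as perturbed when √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation of the shifts. Vanishing peaks will be tabulated separately. We anticipate small changes without saturation and will not estimate Kd.

Support for this ligand choice is narrow and may not extend to other serotypes. We will therefore accept a region only if perturbed amides and methyls cluster on the complete complex, including its junction. No precise ligand pose will be claimed.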